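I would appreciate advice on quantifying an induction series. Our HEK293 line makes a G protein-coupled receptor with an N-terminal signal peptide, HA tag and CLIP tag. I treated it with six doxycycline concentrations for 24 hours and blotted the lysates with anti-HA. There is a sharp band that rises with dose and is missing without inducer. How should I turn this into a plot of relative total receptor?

Before plotting, establish whether that band represents all the receptor. On such constructs, anti-HA can detect a minor immature form while missing the abundant N-glycosylated one. Neither denaturation nor clean induction rules this out, and your curve will be distorted if processing varies with dose.

1. Repeat the series, adding parental cells and a culture kept in about 6 µM tunicamycin for the entire induction.
2. Warm cleared lysates in reducing sample buffer at 60–65 °C, without boiling, and run duplicate gels.
3. Probe one blot with a CLIP-reactive anti-SNAP antiserum and the other with anti-HA.
4. Assign bands on the anti-SNAP blot. Both receptor forms should be missing from parental cells, and tunicamycin should exchange the upper, mature band for a lower one.
5. From that blot, subtract background and plot (mature + immature) / loading signal against dose.
6. Check the trend by near-saturating radioligand binding to membranes.

The evidence is qualitative and involves one construct and one HA antibody, so yours may prove fine. If the patterns differ, there is no correction factor that will rescue the original blot.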